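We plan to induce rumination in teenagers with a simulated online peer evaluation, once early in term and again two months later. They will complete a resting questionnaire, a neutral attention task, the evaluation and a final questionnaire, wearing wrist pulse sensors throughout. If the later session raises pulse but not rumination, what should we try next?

I would start with their having been through it before. A stimulus can lose its hold even when delivered faithfully. Fruit flies whose egg development stalls in cold, short days resume making yolk without rewarming, probably as the arrest weakens. Your evaluation may also lose its effect, making the teenagers seem to have outgrown a vulnerability.

For your task this is only a suspicion. In adult high ruminators repeating the Trier Social Stress Test after six weeks, reliable increases over early rest can drop from roughly 40% to 2%, despite rising pulse and distress. A third may end reliably lower, although scores can fall before the stressor arrives.

Next, pilot both sessions with rumination rated after matched opening and closing rests, and immediately before the evaluation. Include first-timers at the later date, who should respond more if repetition is responsible. Check both baselines at each session. If returners show no mean rise against either, and reliable increases stay near the chance rate of 2.5%, switch to one exposure per teenager.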